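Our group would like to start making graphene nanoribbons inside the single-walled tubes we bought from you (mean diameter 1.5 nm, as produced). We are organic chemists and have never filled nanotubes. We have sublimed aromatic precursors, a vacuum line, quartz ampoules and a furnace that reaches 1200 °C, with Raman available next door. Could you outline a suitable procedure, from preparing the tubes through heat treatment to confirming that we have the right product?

Start with vapour filling using coronene, or perylene for narrower ribbons.

1. Open the tubes in air at about 420 °C for 30 minutes. Remove catalyst with hydrochloric acid, rinse, and degas under vacuum at 300 °C overnight.
2. Seal 10 mg each of tubes and precursor in quartz near 10⁻⁵ mbar.
3. Heat at 450 °C for 24 to 48 hours. Open cold behind a shield, as hydrogen forms.
4. Wash with toluene until the washings stop fluorescing, since external deposits mimic ribbons.
5. Anneal portions under argon at 600, 750 and 900 °C for two hours. Hotter treatment favours inner nanotubes.
6. Compare Raman spectra with identically treated empty tubes, ideally at 532 and 785 nm, looking for new bands around 1200 to 1400 cm⁻¹.

Confirm encapsulation by sending your best sample for TEM at 80 kV or below.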